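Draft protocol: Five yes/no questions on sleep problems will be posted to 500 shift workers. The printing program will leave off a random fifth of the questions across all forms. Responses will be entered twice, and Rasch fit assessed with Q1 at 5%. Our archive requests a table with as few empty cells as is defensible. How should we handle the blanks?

Comments: Poor sleepers will not be overrepresented among these gaps, because the printer assigns them by chance.

However, one table may end up serving both to guess individual values and to test their distribution. The best guess for each cell makes the whole collection too predictable. Here, workers would always be assigned whichever answer their other responses and the item favoured, and Q1 could condemn a valid sleep scale.

With a fifth missing, inserting the likeliest Rasch answer causes false rejection more than half the time, and refitting is no repair. Observed answers or probability draws stay far closer to 5%, so proceed as follows.

1. Fit the observed answers by marginal maximum likelihood, and report those difficulties.
2. For workers with three or more answers, draw each missing response from its Rasch probability. Keep the others' answers unchanged.
3. Cross-check Q1 on complete cases.
4. Before removing any item, run the entire procedure on simulated Rasch data with matching gaps to learn its false rejection rate.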